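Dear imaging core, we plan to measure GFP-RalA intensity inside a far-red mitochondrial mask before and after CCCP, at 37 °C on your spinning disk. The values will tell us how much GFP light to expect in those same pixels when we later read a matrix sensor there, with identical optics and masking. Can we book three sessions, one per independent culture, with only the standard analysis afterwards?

A mask counts protein only when it falls within the outline, and a readout with such a proviso can overlook a real response. Drug screens that demand slower host-cell growth similarly overlook compounds that merely deplete the parasite inside. After CCCP, Ral tends to form puncta alongside mitochondria, so within-mask intensity would understate its recruitment.

That matters when recruitment is the quantity wanted. Yours is the GFP light reaching the pixels used for the sensor. Neighbouring puncta may well form, but any light they cast into the mask is already counted, and the rest is outside the sensor measurement too.

Go ahead and book the three sessions. Keep acquisition settings constant, run the standard within-mask analysis, and report each culture's mean before and after treatment.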